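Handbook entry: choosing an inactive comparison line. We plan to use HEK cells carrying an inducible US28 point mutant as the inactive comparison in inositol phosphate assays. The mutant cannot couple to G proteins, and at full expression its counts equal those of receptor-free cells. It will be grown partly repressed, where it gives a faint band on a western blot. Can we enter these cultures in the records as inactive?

The usual approach is to read a faint band as little activity. That fails for wild-type US28, which keeps about half its raw inositol phosphate signal after losing over 90% of its protein.

1. Note the mutant's activity at full expression. It already equals background, so there is no signal to persist as the protein falls.
2. Skip any expression titration, because this mutant has no activity to calibrate.
3. Record the cultures as inactive for inositol phosphate signaling, and use them as planned.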